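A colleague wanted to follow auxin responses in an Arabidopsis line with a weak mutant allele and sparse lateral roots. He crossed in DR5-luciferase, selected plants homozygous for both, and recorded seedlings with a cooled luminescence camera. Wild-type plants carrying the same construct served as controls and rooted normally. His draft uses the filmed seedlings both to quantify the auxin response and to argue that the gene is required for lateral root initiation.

The claim about initiation is premature, because every mutant examined also carries the reporter. A weak allele can leave roots close to a threshold, where an insertion tolerated by wild type pushes them into failure. Primordia that would have formed and stalled might then never appear. Healthy reporter controls cannot exclude this. Nothing yet shows that this construct interferes, but the design could not have detected it.

He should return to the segregating family and recover wild-type and mutant plants, each with and without the construct. After growing their progeny together, he should clear the roots and count and stage primordia by microscopy. If the mutation's effect differs between carriers and noncarriers, the insertion or its linked background is a modifier.

The description of the defect should rest on noncarriers. Arrested primordia in those roots would show that initiation can occur. He should also assess their auxin response through endogenous target transcripts. The movies become reasonable evidence if both mutant groups are equally affected and the phenotype still has scope to become more severe.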